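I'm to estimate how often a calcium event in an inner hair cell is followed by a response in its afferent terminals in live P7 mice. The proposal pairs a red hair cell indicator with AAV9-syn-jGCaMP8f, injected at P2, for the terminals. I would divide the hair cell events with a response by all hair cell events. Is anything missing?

Any response I fail to see becomes a transmission failure in that fraction. With this virus, terminals show about a tenth of the transients detectable with transgenic GCaMP6, though that's only a rough ratio between lines. Perhaps expression is too weak to reveal small events; that's the main suspicion. I could end up calling a dependable synapse unreliable.

Matched injections would do if I were looking for virtually complete silencing. I need a normal response probability, so I'll label the terminals using NeuroD1-Cre and floxed GCaMP6f and report detected responses per hair cell event.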